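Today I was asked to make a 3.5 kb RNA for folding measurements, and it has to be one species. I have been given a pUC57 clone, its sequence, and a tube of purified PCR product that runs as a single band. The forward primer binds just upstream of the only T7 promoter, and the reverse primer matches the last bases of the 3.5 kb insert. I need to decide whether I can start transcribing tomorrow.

With a long RNA from a pUC clone, I first ask whether the polymerase will cross the replication origin, since that can cut short about half the transcripts. Here it cannot. The reverse primer ends the template at the end of the insert, so the origin was never amplified, and I have no reason to redesign anything. Tomorrow I will run a small standard reaction, treat it with DNase and check it on a denaturing gel. If I see one band at 3.5 kb, I will scale up.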